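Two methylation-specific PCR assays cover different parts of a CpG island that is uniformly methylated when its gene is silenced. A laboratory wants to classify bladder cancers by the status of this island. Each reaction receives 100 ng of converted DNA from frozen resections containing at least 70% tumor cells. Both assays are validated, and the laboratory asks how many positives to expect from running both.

A reaction averaging λ amplifiable methylated templates receives none with probability exp(−λ). In scarce urine DNA, λ can be near one, so assays sampling separate fragments miss different patients, and their combined yield approaches independence.

Here, 100 ng at 3.3 pg per haploid genome supplies about 30,000 copies, mostly from tumor. Even after heavy losses, exp(−λ) is effectively zero. Both assays therefore detect essentially the same tumors, and individual counts a and b combine to about max(a, b). Run the better assay alone, as usual.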